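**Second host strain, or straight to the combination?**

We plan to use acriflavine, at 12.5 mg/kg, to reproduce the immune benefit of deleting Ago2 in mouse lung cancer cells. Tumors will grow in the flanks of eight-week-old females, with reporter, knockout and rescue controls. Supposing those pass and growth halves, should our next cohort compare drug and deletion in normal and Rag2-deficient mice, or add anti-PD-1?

**Best answer**

You are replacing a change in one cell population with a treatment that reaches the whole animal. Whenever exposure widens like that, the cells that were supposed to respond to the change can be affected directly. The final measurement may then agree for a different reason.

Here the responders are leukocytes. Deletion leaves them and their precursors unaltered, whereas acriflavine reaches both, and also inhibits topoisomerases. Your controls tie the growth effect to Ago2 without testing immunity, so you could build a combination on an immune boost that isn't there.

Acriflavine can pass all those controls, leave body weight steady and halve growth, yet roughly halve tumor leukocytes and keep working without T and B cells. Deletion roughly triples leukocytes and needs adaptive immunity. Toxicity to leukocytes is a plausible but unproven explanation, and other labs' results are mixed, so check your own model by running the two-host comparison first.

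In each host, compare drug with vehicle and knockout with wild type. Divide mean intervention volume by mean control volume, and test the intervention-by-host interaction on log volumes. A ratio that rises toward 1 in deficient mice indicates dependence on adaptive immunity. Also count CD45+ cells per milligram around treatment day five. Move to anti-PD-1 only if the drug matches deletion in both immune dependence and direction of infiltration.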